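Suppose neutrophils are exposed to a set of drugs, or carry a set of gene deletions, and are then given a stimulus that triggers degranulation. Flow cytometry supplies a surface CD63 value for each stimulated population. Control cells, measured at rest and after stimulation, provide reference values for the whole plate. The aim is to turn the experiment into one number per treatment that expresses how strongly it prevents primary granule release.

Stimulated surface CD63 can be written approximately as S = B + G + V, where B is the resting level, G arrives with primary granules, and V arrives with other vesicles. Only G reflects the release of interest.

Setting G to zero leaves B + V, which can be about half the normal stimulated signal. Different pathways affect G and V unequally, so no single rescaling recovers G. We need something that granules discharge, such as myeloperoxidase (MPO).

Kinase disruption can also lower B. If controls rise from B to 5B, halving the baseline adds 0.5B / 4B, or 12.5 percentage points, of false inhibition under shared controls. Subtracting each treatment's own resting value removes this term, giving:

Percent inhibition = 100 × [1 − (treated stimulated − treated resting) / (control stimulated − control resting)].

The procedure follows from these terms.

1. The denominator may be small, with MPO merely doubling, so pilot the stimulus and replicate according to its variability.
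2. Each difference needs two comparable values, so pair resting and stimulated wells for every condition, with identical cell counts and timing.
3. Cargo enters the medium, so chill, spin and keep supernatants at −80°C with protease inhibitors. Find an ELISA dilution within the MPO standard curve, beginning near 1:30 to 1:50.
4. Death also frees MPO, so stain unpermeabilized pellets for viability and exclude toxic treatments. Include a neutrophil marker and CD63, noting intensity and percent positive.
5. Apply the equation per readout and experiment. Rank by mean MPO inhibition across at least three independent runs, allow ties within noise, and show CD63 beside it.
6. Expose changes in B by reporting resting CD63 against control and each treatment's fold rise. If B shifts, permeabilize cells to assess total CD63.
7. Resolve disagreements in favor of cargo, ideally adding elastase, and test uptake if the stimulus is particulate.

The size of V is poorly established, and brief drug treatment may alter B less than deletion does. Measuring both readouts in paired wells reveals how much either matters in a given system.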